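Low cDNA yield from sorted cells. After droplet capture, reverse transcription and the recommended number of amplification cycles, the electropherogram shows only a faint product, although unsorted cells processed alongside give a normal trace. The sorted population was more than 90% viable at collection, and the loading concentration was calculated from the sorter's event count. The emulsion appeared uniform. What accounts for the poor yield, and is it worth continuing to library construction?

Most likely you loaded far fewer cells than you intended. Sorter counts often overestimate recovery, sometimes twofold or more, because some events are debris and cells are lost on tube walls and during spins. The normal control and uniform emulsion argue against bad reagents or a clog.

There are three other possibilities:

- The cells may contain little RNA, as resting lymphocytes and neutrophils do. Add one or two cDNA cycles next time.
- They may have deteriorated after collection. Use a 100 µm nozzle, keep them cold and load within about 30 minutes.
- Carryover of EDTA may have inhibited reverse transcription. Wash into PBS with 0.04% BSA.

I would continue if the trace has a broad peak around 1 to 2 kb, since a few nanograms can make a usable library. Set the index PCR cycles by the measured input and sequence shallowly. Few cells with normal UMI counts indicate underloading, expected numbers with low counts suggest low RNA or inhibition, and high mitochondrial reads with a poor barcode knee suggest damage. If you see only short fragments, repeat the sort.

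Next time, collect at least twice the cells you need into a coated tube containing medium with serum. Spin at 300 to 400 g for five minutes in a swinging bucket, then check count and viability immediately before loading.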